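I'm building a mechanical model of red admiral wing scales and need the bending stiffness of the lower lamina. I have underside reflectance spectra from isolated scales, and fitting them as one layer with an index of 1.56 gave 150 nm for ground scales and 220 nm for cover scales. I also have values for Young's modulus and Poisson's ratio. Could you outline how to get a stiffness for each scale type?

Your thicknesses came from spectra, and stiffness depends on thickness cubed. Butterfly laminae commonly have reflectance features 40–80 nm redder than their sections imply, so optical fits run about 20–25 nm above sectioned values. Entering yours directly could overstate stiffness by roughly 50–70% for ground scales and 30–45% for cover scales.

Start by subtracting that excess, which gives working thicknesses of 125–130 nm and 195–200 nm. Then calculate the flat-plate rigidity, D = Ed³/[12(1 − ν²)], at both ends of each range, where E is the modulus, d the thickness and ν Poisson's ratio. Reporting only the cover-to-ground ratio will not cancel an additive error.

Before relying on the model, measure the offset yourself, as the evidence is largely from one instrument and is mixed elsewhere. Obtain spectra and edge-on sections at several thicknesses, with a dozen readings over three scales for each sample. Fit a constant thickness difference, validate it on reserved specimens, and carry its uncertainty through to D.

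The offset has no established cause. Neither viewing tilt nor metal coating explains it, so correcting for those cannot replace the calibration.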